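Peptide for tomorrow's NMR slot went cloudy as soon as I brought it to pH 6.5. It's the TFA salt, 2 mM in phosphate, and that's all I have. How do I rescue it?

Take the pH back down. The peptide has most likely lost net charge near its isoelectric point and aggregated, which is often reversible if you act promptly. Don't filter it or discard any solid, because that is your material.

1. Add 0.1 M HCl or DCl in 1 to 2 µL portions, mixing and checking the pH, until you reach about 4, or wherever it was last clear. Use 1 M for strong buffer to limit dilution. Allow 15 to 30 minutes, with brief bath sonication if needed. If it clears, run it there, since pH 3 to 5 also slows amide exchange.
2. If you need pH 6.5, test 10 to 20 µL portions of the cleared solution. Try dilution to 0.5 mM first, which is usually enough for TOCSY and NOESY on a cryoprobe. Dilute with water, as salt can encourage aggregation.
3. If the peptide is rich in Lys or Arg, phosphate itself may be precipitating it. Suspect this if the calculated pI is well above 6.5. Staying acidic is easiest for tomorrow. Later, desalt into water or deuterated MES.
4. If acid doesn't clear it and the peptide is hydrophobic, try 10 to 20% deuterated acetonitrile or DMSO on an aliquot, remembering that cosolvent can change the conformation. If it is rich in Asp or Glu, try pH 7.5 instead, accepting weaker amide signals.
5. As a last resort, spin down the solid, dry it and dissolve it in DMSO-d6, keeping the supernatant. This leaves most of the phosphate behind.

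Before loading, spin for five minutes at about 15,000 g, and make sure aqueous samples contain 5 to 10% D2O. If possible, take a quick 1D tonight and repeat it in the morning. Signal loss or broadening means it is still aggregating, so dilute before starting a long experiment.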